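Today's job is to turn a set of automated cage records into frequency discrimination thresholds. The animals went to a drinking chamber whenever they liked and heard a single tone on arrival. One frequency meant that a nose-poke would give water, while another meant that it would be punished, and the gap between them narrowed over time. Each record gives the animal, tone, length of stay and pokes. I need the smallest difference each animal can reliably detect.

A quick calculation over every record would probably make their hearing look worse than it is. Fleeting visits with no attempt to drink count as withholding, pushing hits and false alarms upward together and shrinking d′.

I should check the safe-tone duration histogram for a sharp early spike with hardly any pokes. If it exists, its upper edge becomes my cutoff for both tones, chosen before I see d′. Everything shorter goes, while longer pokeless stays remain. Because this can also remove real escapes, I'll give thresholds before and after exclusion.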